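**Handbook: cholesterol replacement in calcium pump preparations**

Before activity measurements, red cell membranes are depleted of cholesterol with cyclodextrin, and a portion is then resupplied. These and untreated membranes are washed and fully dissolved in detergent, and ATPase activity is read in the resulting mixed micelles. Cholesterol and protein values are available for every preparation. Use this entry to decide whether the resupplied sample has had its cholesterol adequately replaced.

A bulk assay is sufficient here. Live domain imaging is needed when intact red cells are tested for deformability, because normal content can conceal missing rim domains. Dissolved membranes have no rim, whatever their history.

1. Express cholesterol per milligram of protein, to correct for membrane lost during washing.
2. Confirm that the depleted sample is low, which shows that removal worked.
3. Accept the resupplied sample if it lies within the untreated range, which excludes both shortfall and overload.
4. Measure activity at matched detergent concentrations, since detergent affects the pump.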